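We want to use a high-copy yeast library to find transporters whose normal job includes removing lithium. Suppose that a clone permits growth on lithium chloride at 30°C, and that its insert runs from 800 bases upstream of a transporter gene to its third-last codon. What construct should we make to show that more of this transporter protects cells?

Your evidence would come from a protein with a foreign extension, and extensions can change a protein's contacts, sometimes to the cell's benefit. Tagging a fission yeast wall-building enzyme, for instance, partly cures a division mutant. Your transporter's extension comes from the vector, so you might assign the normal protein a talent that only the fusion has.

In suppressor screens, a junction-altered end can cause rescue, and a C-terminal tag can falsely confirm it. Check for that here by sequencing both junctions and translating to the first stop. Then make the full-length, untagged gene, with native promoter and 3′ UTR, in the same vector. Spot it beside the library clone and empty vector on the same lithium plates, and credit extra transporter only if protection is comparable.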